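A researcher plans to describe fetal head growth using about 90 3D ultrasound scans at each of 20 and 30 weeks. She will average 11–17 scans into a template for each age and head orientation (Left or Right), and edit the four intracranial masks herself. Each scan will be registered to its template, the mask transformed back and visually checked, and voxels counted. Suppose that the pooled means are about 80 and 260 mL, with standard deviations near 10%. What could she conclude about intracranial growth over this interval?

The means differ by 180 mL over ten weeks. Standard deviations of about 8 and 26 mL, with 90 scans at each age, give standard errors of roughly 0.8 and 2.7 mL. Treating the age groups as independent, the 95% confidence interval for the increase is about 174–186 mL.

Each scan inherits its boundary from one hand-edited mask, so a mask drawn too generously would inflate every volume in its orientation group, and averaging more scans would not remove that error. Could this matter here? Suppose that one orientation's mask were 5% too large and served half the scans. The pooled mean would shift by about 2 mL at 20 weeks or 6.5 mL at 30 weeks, which is small beside 180 mL. If the same proportional error occurred at both ages, it would cancel from the ratio. Changing the overall picture would take a gross boundary error, which is unlikely when one person edits all four masks and every result is checked visually.

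The two ages give an average rate across the interval, although they do not show how that rate varies within it. She can conclude that mean intracranial volume a little more than triples between 20 and 30 weeks, rising about 3.25-fold, or by about 180 mL, at an average of roughly 18 mL per week.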